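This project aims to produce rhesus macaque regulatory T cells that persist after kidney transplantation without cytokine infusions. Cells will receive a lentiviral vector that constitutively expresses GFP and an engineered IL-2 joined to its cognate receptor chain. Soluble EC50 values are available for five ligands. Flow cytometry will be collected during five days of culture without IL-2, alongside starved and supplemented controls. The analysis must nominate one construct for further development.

No ligand will be excluded on EC50, because tethering can leave a potent variant nearly inactive while an attenuated one supports growth. All five will be crossed with several linkers, and each pairing will be scored separately.

The primary endpoint will be the GFP-positive fraction on day five divided by that on day one. Nomination will also require supporting Bcl-2 and dye dilution results, persistent phospho-STAT5 on day three, and unstimulated GFP-negative neighbors.

Because evidence for reversal is limited to one mouse system, we will plot enrichment against EC50 to check the direction in macaques.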